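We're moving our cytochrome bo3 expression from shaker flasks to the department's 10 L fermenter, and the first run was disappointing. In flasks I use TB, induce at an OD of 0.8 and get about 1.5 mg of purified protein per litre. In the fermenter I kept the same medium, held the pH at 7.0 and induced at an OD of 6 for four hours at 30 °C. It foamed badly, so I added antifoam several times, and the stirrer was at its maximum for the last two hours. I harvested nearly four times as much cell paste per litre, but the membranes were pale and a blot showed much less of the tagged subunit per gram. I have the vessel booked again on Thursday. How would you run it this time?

I'd induce earlier and keep dissolved oxygen above 30%. With the stirrer maxed out, the culture probably ran short of oxygen, which favours cytochrome bd over bo3, and repeated antifoam can worsen oxygen transfer.

On Thursday, use 6 L with about 0.1 mL/L antifoam added upfront. Calibrate the oxygen probe, supply 1 to 1.5 vessel working volumes of air per minute, and cascade stirring, then oxygen enrichment. Induce at OD 1.5 to 2, keeping pH 7.0 and 30 °C. Add 50 µM ferrous sulfate and 10 µM copper sulfate for the cofactors. If oxygen still falls, cool to 25 °C.

At induction, move 50 mL into a flask. If both express poorly, plate with and without antibiotic to check for plasmid loss, especially with ampicillin. If only the flask works, suspect aeration.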